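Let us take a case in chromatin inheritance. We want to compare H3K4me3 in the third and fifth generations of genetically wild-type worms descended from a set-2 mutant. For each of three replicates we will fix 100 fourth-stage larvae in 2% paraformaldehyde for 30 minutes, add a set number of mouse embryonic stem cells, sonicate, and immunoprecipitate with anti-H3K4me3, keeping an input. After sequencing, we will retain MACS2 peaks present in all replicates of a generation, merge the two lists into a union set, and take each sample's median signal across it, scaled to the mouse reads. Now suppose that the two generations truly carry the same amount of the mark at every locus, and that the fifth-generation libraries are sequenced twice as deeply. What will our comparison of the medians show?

Sequencing twice as deeply doubles, on average, both the worm reads and the mouse reads in a library. With the same number of larvae and mouse cells in each sample, scaling to the mouse reads cancels that factor. Depth does affect peak calling, however, so we will probably detect more weak peaks in the fifth generation.

Could those extra peaks create a difference through the union set? They could if we measured each generation over its own list, or scored an uncalled peak as zero. But we measure every sample over the same intervals, and a locus called only in the fifth generation still yields reads in the third, with the same expected scaled signal. Adding weak loci lowers both medians together. Selection might slightly favour regions that were high by chance, but requiring a peak in all three replicates leaves little room for that to move a median over thousands of regions.

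We will therefore find essentially equal medians, with a fifth-to-third-generation ratio close to one, within replicate scatter.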